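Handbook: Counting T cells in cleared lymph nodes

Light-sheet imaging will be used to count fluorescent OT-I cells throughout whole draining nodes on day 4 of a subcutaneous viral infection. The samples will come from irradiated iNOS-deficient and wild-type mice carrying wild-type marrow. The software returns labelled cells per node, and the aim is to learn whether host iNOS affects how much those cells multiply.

Each bright spot is a cell that either entered the node or was born there, so an image count mixes recruitment with division. Irradiated iNOS-deficient recipients of wild-type marrow fail to trap lymphocytes, and their day 4 nodes contain far fewer specific cells than control chimeras. In intact knockouts, the number is roughly twice that of wild type.

1. Prepare both host genotypes together with the same marrow, keeping uninfected mice of each. Swelling must be judged from a group's own resting state.
2. Collect the same nodes throughout, and count all cells using a nuclear stain or suspensions from matched mice. The OT-I channel cannot supply totals.
3. Calculate infected totals over uninfected totals for each group. A clearly smaller ratio in deficient hosts means that spot counts cannot stand for expansion.
4. Image unirradiated mice of both genotypes and compare the direction of the effect, since swelling alone does not validate a chimera.
5. If either comparison fails, label the result "OT-I cells per node" and withhold the proliferation claim. Where swelling fails, also enter the host's role as unresolved.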